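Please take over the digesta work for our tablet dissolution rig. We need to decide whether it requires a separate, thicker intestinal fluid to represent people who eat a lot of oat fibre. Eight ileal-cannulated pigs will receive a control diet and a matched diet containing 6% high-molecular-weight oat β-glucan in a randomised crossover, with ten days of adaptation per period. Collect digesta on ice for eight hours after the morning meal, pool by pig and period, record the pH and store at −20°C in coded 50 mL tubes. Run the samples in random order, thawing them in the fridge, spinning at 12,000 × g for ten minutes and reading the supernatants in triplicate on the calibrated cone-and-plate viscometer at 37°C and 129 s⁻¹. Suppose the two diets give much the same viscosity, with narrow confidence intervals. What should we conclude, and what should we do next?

Narrow intervals would tell me that the thawed supernatants are alike, but the rig has to represent what surrounds a tablet in the intestine. The crossover and ten-day adaptation make pig differences and carryover unlikely explanations, and random run order on a calibrated instrument deals with drift. My concern is what happens between cannula and viscometer.

Slow freezing concentrates β-glucan between ice crystals, where it can aggregate or form gel particles that a fridge thaw may not redissolve. Spinning at 12,000 × g would then discard that polymer, along with the swollen particles that also thicken whole digesta. I am unsure how large the freezing loss would be, but it would fall mainly on the oat samples and could be consistent enough to give a very precise null. Triplicate readings would never reveal it. Reading at 129 s⁻¹ could shrink the difference further, since these fluids thin with shear and intestinal mixing is mostly much gentler.

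The null could also be real, because bacteria in the pig's upper gut can break down β-glucan before it reaches the ileum. Collection on ice should limit further breakdown, but the frozen tubes cannot reliably tell me how thick the material originally was. Reheating them might dissolve polymer that was never in solution in the animal.

I would conclude only that the processed supernatants match, and keep the thicker fluid under consideration. Next I would measure fresh, unspun digesta from both diets on the collection day, at 37°C with a vane or wide-gap geometry over roughly 1 to 129 s⁻¹, ideally within the planned periods while the pigs are still cannulated. If the oat digesta are clearly thicker at low shear, I would use that curve to formulate the second fluid. If the fresh curves also match, I would keep one fluid for ileal conditions.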